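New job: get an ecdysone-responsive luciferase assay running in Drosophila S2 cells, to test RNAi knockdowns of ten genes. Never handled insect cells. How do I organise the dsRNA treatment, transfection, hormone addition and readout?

I would add dsRNA on day 0, transfect on day 2, add hormone on day 4 and read on day 5. First, spend a couple of weeks learning the cells and running a hormone dose curve. Grow them at 25°C without CO2 in Schneider's medium with 10% heat-inactivated serum, splitting about 1:5 every three or four days. They attach loosely, so pipette them off without trypsin.

Make two non-overlapping dsRNAs of 300 to 500 bp per gene by T7 transcription, with GFP as the negative control and EcR as the positive. In 24-well plates, bathe about 300,000 cells in 5 µg dsRNA in 250 µl serum-free medium for 45 minutes, then add 500 µl complete medium.

Transfect each well with about 200 ng ecdysone-responsive firefly reporter and 10 to 20 ng actin-promoter Renilla, using Effectene or similar. On day 4, add 1 µM 20-hydroxyecdysone or matched solvent to triplicate wells for each dsRNA. A dose near your EC50 is better for detecting enhanced responses.

After 24 hours, lyse for a dual luciferase assay, spinning down loose cells first. Compare fold induction, but inspect raw Renilla too, since hormone and knockdowns can affect growth. Confirm knockdown by qPCR and run three independent experiments. If knockdown is poor, cotransfect the dsRNA with the plasmids, or give stable proteins a second dose and longer.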